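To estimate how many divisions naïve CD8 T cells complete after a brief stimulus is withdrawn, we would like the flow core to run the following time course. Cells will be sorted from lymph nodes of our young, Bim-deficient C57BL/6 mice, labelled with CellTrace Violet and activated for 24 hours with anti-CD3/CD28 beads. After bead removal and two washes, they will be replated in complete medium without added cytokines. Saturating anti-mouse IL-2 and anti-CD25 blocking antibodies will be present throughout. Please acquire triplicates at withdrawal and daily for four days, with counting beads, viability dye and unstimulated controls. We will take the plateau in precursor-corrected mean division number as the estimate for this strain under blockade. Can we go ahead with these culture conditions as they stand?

The estimate requires that stimulation ends at withdrawal, that cells survive long enough to finish dividing, and that their divisions remain resolvable. Bead removal and two washes address continued stimulation, since the activating antibodies are attached to the beads. Autocrine IL-2 could extend proliferation, but both ligand and CD25 are blocked at saturation throughout. Some anti-IL-2 antibodies enhance IL-2 activity in animals, largely by prolonging its lifetime and redirecting it, but there is no renal clearance to evade in a culture well. Any residual signalling is also part of an estimate explicitly defined under blockade.

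Survival is the more serious concern. Activated wild-type T cells deprived of cytokines die rapidly, which could create an apparent plateau through selective loss. That death depends largely on Bim, however, and these cells lack it. They are expected to persist after they stop dividing, while counting beads and viability dye will show whether the precursor cohort is retained. Adding IL-7 or IL-15 for survival is therefore unnecessary and could alter the quantity being measured. Bim deficiency can enlarge memory-like populations, but sorting naïve cells from young mice addresses this, and the claim is restricted to that strain.

CellTrace Violet typically resolves about seven divisions, and a 24-hour stimulus without IL-2 support is expected to produce only a few. The withdrawal sample establishes the starting point, and unstimulated cells locate the undivided peak. Precursor correction removes the overrepresentation of more prolific families. Four daily samples should cover such a short burst and will themselves show whether the mean has levelled off.

None of these concerns undermines the stated estimate. Go ahead with the culture conditions and time course as planned.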